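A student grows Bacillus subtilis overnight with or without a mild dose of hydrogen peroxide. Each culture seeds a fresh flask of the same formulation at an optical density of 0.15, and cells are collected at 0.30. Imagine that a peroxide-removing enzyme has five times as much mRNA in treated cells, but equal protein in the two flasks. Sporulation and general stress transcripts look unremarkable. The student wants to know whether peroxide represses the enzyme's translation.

The cells have doubled only once since leaving their overnights, so half the harvested biomass is inherited.

**1. How could protein be equal without translational repression?**

The aging control overnight may have induced the enzyme, while the treated overnight destroyed its peroxide and ended with less. For a stable protein, the expected ratio is [fT + (1 − f)r] / [fC + (1 − f)]. Here f is the inherited fraction, r is the mRNA ratio, assumed constant, and T and C are treated and control inoculum levels relative to steadily growing controls. Taking f = 0.5 and r = 5, hypothetical values of T = 2 and C = 6 give exactly one.

**2. Do the matched overnights and quiet stress genes exclude this?**

They do not. Matching media cannot stop expression differences from reversing overnight, and the affected genes need not belong to the general stress response.

**3. What would decide the matter?**

Assay the enzyme in each inoculum, and resample after extensive exponential growth with exposure maintained. A persistent gap favors post-transcriptional regulation. Meanwhile, report transcript induction without a detectable protein difference after one doubling, with carryover plausible but unproven.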